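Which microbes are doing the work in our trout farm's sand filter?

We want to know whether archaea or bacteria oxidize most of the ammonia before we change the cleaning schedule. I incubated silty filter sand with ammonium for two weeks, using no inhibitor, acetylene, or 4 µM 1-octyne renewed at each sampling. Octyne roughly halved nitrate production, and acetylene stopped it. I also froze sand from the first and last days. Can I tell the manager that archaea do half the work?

Best answer:

Half is only an upper bound. Ammonia-oxidizing bacteria can stay substantially active in sediment at that dose, even when you renew it. Without growth, and with archaea unaffected, the octyne-to-control rate ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. Half-inhibited bacteria could give your result with no archaea at all. Acetylene blocks both groups, so it cannot settle this.

1. Start with the frozen sand. Quantify bacterial and archaeal amoA by qPCR for both dates in every treatment. Bacterial growth alongside nitrate production under octyne indicates incomplete inhibition, assuming these bacteria grow only by oxidizing ammonia.

2. Compare archaeal growth across treatments. Similar growth under acetylene is probably unrelated to nitrification.

3. Add a no-ammonium treatment and, ideally, several octyne doses. Keep using nitrate for rates, since silt can release ammonium.

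4. If bacteria escaped, fit all treatments together. Give each group a rate r = f × vmax × B × C/(K + C) and growth dB/dt = Y × r − k × B. Here vmax is maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. Assume one amoA copy per archaeon and three per bacterium. Fix f at one without inhibitor and zero with acetylene, and estimate it under octyne. The summed rates give nitrate production. Add ammonium release, assimilation or independent archaeal growth if needed.

5. Use Bayesian fitting with literature priors, log-transformed nitrate and gene counts, and extra weight on scarce measurements. Integrate the uninhibited rates to get shares. Distrust poor fits and parameters that just repeat their priors.

6. Assay complete ammonia oxidizers (comammox) separately, because standard primers miss them.

Evidence for escape comes from sediment gene counts and modeling, so your sand may behave differently. Until you know, report "octyne-resistant nitrification, which may include bacteria."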